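Just 1% glycine in a plate traditionally separates two subspecies of Campylobacter fetus: whatever grows is called fetus. But venerealis can tolerate 1.1%, which probably helps explain why some isolates are misnamed. Genetic typing gives an independent answer.

My other reading concerns neurons silenced by an enzyme and identified by a fluorescent tag. Expression too weak to see can still silence them, so affected synapses end up among the controls. Both tests demand something that certain true members don't show.

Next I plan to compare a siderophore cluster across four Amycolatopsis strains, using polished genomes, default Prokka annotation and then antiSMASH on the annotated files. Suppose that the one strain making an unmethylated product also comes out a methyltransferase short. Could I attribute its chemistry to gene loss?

I too would be treating "failed the entry test" as "not a member", which shortchanges unusual cases. My glycine plate is the annotation filter, and my unlit synapse would be an intact gene that it rejected. I could end up blaming a deletion that doesn't exist. For these strains, that is only a possibility.

The specific trouble is that Prokka, by default, drops coding sequences overlapping any predicted tRNA, however doubtful and on either strand, so antiSMASH never receives them. I'll submit all four assemblies unannotated, with `--genefinding-tool prodigal`. I'll write "absent" only if tblastn and inspection of the interval between the expected neighbours also turn up nothing.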